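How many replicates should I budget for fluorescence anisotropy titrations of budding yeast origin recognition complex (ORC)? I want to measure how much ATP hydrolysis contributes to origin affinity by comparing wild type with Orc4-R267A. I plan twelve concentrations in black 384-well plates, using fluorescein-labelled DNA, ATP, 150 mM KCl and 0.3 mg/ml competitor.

Best answer: Before counting wells, notice that your estimate assigns every difference between two proteins to a single activity. Residues often serve several purposes, so such comparisons tend to inflate that activity's importance. Stripping aromatic residues from the protein TDP43 prevents droplets and impairs RNA splicing, yet a narrower change prevents droplets while largely sparing splicing. Some of those residues have another job.

Your arginine also matters for more than hydrolysis. If its effect on binding carries over to anisotropy, replication will only give you a more precise overestimate.

In gel shifts at your salt and competitor levels, ATP improves wild-type binding about sevenfold and does nothing for R267A, although the mutant looks normal in gentler footprinting. Make your main comparison wild type with ATP against wild type with ATPγS, which suppresses hydrolysis and gives similar binding in gels. Pilot both proteins with each nucleotide and with none. A mutant defect that ATPγS doesn't reproduce should not be credited to hydrolysis. Then choose your replicate number from the day-to-day scatter of the two nucleotide-containing wild-type curves.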